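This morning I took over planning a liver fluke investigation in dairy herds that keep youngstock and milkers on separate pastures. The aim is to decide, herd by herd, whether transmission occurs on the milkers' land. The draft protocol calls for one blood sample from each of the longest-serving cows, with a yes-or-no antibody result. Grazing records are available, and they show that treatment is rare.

What would I see if the milkers' land were perfectly safe? Possibly a majority of positives anyway, since untreated cattle lose most of their early flukes without necessarily losing them all. The draft cannot answer its own question.

I'll amend it to record antibody magnitude across age groups, with coproantigen and egg counts. A downward drift with little shedding would suggest lingering youngstock infection, while old cows scoring strongly on all three would suggest renewed exposure. How many cows remain positive is poorly known, and even eggs cannot date infection. My deciding check will be whether initially negative cows seroconvert while confined to that land.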